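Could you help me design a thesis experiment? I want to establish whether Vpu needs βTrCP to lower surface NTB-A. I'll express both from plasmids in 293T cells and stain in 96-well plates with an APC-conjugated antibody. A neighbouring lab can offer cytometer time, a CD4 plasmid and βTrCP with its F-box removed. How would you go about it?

You need a test in which "no" is as believable as "yes". Overexpressing a defective protein leaves the normal one in the cell, and showing that it obstructs one process doesn't show that it obstructs the next.

With the borrowed plasmids, CD4 might recover while NTB-A stays down, and your thesis would claim independence without grounds. The truncated βTrCP can miss a truly dependent target across all tested doses despite rescuing a control. We don't know why, or whether NTB-A would be affected.

I would make a CRISPR knockout of both βTrCP genes. Sequence every copy, subcloning mixed PCR products, as 293 derivatives can have three or more. Next, make one stable add-back per paralog. Vpu uses mostly βTrCP2 against CD4 and tetherin, so don't assume that either will do.

Stain each line with and without Vpu, keeping CD4 as the known dependent target. A requirement should appear as lost downregulation that add-back restores. Finally, put Vpu's ligase-binding serine mutant through the same panel. Should it remain weaker than wild type in the knockout, your editing may still be complete, because the mutation can also impair AP-1/AP-2 binding.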